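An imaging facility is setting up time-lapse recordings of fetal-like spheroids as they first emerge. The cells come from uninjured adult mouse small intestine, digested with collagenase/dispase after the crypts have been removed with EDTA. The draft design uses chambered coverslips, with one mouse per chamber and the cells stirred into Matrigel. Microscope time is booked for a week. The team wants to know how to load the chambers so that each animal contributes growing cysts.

A cyst is recorded only when a seeded cell starts growing. In this fraction, starting is favoured by attachment to a gel surface, possibly because spreading mimics injury, though that remains unproven. Cells stirred into gel miss this opportunity, even above an underlay, so most animals would contribute empty movies.

Attachment must therefore precede enclosure. Set Matrigel in each chamber, add cells in liquid EGF/Noggin/R-spondin medium, and allow one hour at 37°C. Remove the liquid, overlay with gel, let it set, and feed with that medium plus 10 µM Y-27632. Compare both loadings on one digest before the booked week.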